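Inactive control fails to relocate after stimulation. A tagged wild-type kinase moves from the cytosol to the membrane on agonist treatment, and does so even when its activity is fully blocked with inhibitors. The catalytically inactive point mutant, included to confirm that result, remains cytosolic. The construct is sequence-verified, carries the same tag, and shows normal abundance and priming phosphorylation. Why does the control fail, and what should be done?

Most likely the mutation changes the kinase's conformation or nucleotide binding as well as abolishing catalysis. An inhibited kinase has an occupied ATP pocket, whereas a mutant, particularly at the conserved lysine, may have an empty or distorted one that keeps its membrane-binding regions masked. Normal priming does not exclude this.

Alternatively, the inhibitor result may mislead. Some ATP-competitive compounds promote membrane recruitment themselves, as is known for Akt and PKC, and could bypass a real need for activity.

- Test mutants inactivated in different ways, such as the catalytic aspartate changed to histidine and to asparagine. Even the conservative asparagine can greatly weaken ATP binding and alter regulation. This may not hold for your kinase, so measure ATP affinity by titration for purified wild type and each mutant, including your current one. If one is inactive and still relocates, catalysis is dispensable in that setting and that becomes your control.
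- As the quickest check, add inhibitor to the existing mutant. Restored movement points to pocket occupancy, although a negative result may just mean that the drug cannot bind.
- Compare inhibitors with different binding modes on wild type, with and without agonist, to reveal drug-driven recruitment.
- Coexpress wild type and mutant with different fluorescent tags. If neither moves, the mutant is probably blocking upstream signaling.

If every inactive mutant stays cytosolic, including one that binds ATP at cellular concentrations, report that translocation persists under inhibition, without claiming that it is independent of activity.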